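"Dead enzyme" would be my hasty verdict on a purified oxygenase that does nothing when added generously to cell lysate. But a smaller dose can work. The surplus probably ties up scarce partner proteins, leaving few complete complexes. I take from this that a sound component can look feeble when too many claimants divide a fixed stock.

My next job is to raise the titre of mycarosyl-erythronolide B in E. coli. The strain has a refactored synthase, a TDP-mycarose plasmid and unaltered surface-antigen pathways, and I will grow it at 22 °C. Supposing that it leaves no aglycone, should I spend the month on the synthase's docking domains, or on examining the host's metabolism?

My fixed stock is TDP-4-keto-6-deoxyglucose, claimed by both mycarose and surface-antigen synthesis. The synthase is what I might unfairly call feeble. The match fails at the remedy, though. With desosamine, lowering the sugar operon's copy number can reduce titre, whereas deleting the host's competing routes can raise it over tenfold, even when no aglycone is left. Adding that pathway can itself collapse polyketide output, and why no aglycone builds up is unknown. Mycarose uses the same precursor, so I suspect similar behaviour without counting on it.

I'll examine the host first, since full conversion cannot tell me that sugar supply is adequate. I'll grow matched triplicates with and without the mycarose genes, then divide molar glycoside plus aglycone by the control's aglycone. Near one, I return to docking domains. Far below one, I delete rmlC, wecDE and vioAB where present, spare rmlA and rmlB, and judge by glycoside titre against the parent.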